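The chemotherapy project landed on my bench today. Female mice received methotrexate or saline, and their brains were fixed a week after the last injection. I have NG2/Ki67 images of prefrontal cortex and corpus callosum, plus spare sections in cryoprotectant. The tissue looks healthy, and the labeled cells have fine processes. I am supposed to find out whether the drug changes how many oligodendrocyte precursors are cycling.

Before tallying anything, I need to know whose nuclei these are. Microglia can label for NG2 while dividing, usually without losing their processes, and no visible damage is required. Skipping vessels only rids me of pericytes. In young adult rats, dividing microglia are around eight times as numerous a week after 10 Gy. If methotrexate provokes anything similar, they could exaggerate a rise in precursor division or hide a fall. I cannot assume that radiation predicts this drug's effect, so I will measure the overlap.

The essential job is to stain spares from both arms for Iba1 alongside NG2 and Ki67. I will take confocal planes about 0.5 µm apart and accept a marker only where it wraps the nucleus in question. Anything Iba1+ goes in the microglia/macrophage column, however bright its NG2. Nonvascular NG2+/Iba1− cells are my presumptive precursors.

I will give both dividing populations per cubic millimeter for each region. Cortex probably needs the most care, because dividing precursors are much scarcer in gray matter.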